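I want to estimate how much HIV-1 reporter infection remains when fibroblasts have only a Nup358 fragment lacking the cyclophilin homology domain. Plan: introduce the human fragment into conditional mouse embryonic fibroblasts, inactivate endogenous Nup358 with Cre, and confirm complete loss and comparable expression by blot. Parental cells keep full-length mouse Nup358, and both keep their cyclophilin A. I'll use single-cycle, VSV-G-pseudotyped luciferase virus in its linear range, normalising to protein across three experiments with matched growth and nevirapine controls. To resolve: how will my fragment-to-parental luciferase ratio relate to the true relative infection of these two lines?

Luciferase per unit protein is approximately the number of successful infections per cell, multiplied by the output per infection and divided by protein per cell. The ratio between lines therefore tracks relative infection when those last two quantities are similar. Working in the linear range avoids compression at high doses, matched growth limits differences in cell division and expansion, and nevirapine identifies any signal that does not require reverse transcription.

One concern is that mouse cyclophilin A or the mouse Nup358 cyclophilin domain might engage capsid differently from the human proteins. Cyclophilin A is highly conserved and present in both lines. More importantly, any species difference in binding would change how much infection really occurs, and luciferase would report that change. It could limit extrapolation to human cells, but it would not bias the measured comparison between these two lines.

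A more direct concern is output per infection. Nup358 participates in nuclear transport and can influence where HIV-1 integrates, so the fragment might alter reporter expression as well as infection. Halving the average output per provirus would make unchanged infection look like 50%. However, the signal averages over many integration sites, and matched growth argues against a gross disturbance of gene expression or cell size. A modest shift is possible, but nothing given suggests a large one. Counting reporter-positive cells would provide a check if a small difference became important.

The fragment-to-parental ratio, after subtracting nevirapine background and normalising to protein, should therefore approximately equal the true relative infection of the two lines, with no correction factor. A ratio near 1 means that infection is essentially preserved, while 0.3 means that roughly 30% remains. The estimate applies to single-cycle, VSV-G-mediated infection of these fibroblasts. Attributing any decrease specifically to the missing domain would additionally require a matched full-length human Nup358 rescue.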